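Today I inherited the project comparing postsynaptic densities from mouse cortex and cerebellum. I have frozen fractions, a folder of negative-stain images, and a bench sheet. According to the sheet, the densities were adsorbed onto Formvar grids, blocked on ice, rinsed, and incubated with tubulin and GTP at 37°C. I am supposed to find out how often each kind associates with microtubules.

Cold-blocked Formvar can hold plenty of microtubules at 37°C with no densities on it at all. Any contact in this folder could therefore be a stuck filament that happens to pass a particle, and I must regard percentages from these images as possibly too high.

Could I just warm the grids in buffer first? No, because if warmth opens up new sites, I need protein there to cover them. I will keep the cold blocks and rinse, then add 10% goat serum for 15 minutes at 37°C, rinsing again before the tubulin. Both serum solutions get protease inhibitors at 1:100.

The mechanism is unproven and the support largely qualitative, so blank grids come first. I will count microtubules in random fields after no blocking, to confirm assembly, after cold blocking, and after blocking at both temperatures. Unless that last set is almost bare, I will prolong the warm step and count again.

For the rerun, both brain regions need comparison with equally blocked latex beads of matching size. I also need tubulin alone to set a cutoff for mesh-like particles, and densities with only GTP to check for damage.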